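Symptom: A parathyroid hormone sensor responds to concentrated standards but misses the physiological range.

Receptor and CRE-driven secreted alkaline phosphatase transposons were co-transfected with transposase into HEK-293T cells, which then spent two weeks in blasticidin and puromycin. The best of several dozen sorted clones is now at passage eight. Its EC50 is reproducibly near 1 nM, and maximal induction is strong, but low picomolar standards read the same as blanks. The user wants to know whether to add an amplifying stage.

Go ahead and build the amplifier, using the present curve as your baseline.

A poor EC50 can mislead when receptor and reporter are expressed from freshly co-transfected plasmids. That format can understate sensitivity by over two orders of magnitude, probably because copy numbers differ widely between cells. The evidence for that size is narrow, but it justifies integrating the receptor and remeasuring before redesigning such a sensor. These cells, however, have been through transposition, double selection and cloning. Both components are integrated, so repeating that work is unlikely to uncover hidden sensitivity.

1. Record the concentrations the assay must resolve. Define success as a graded response across them, above the vehicle mean plus three standard deviations.
2. Add the amplifying stage, for example by having the responsive promoter drive a transcriptional activator that in turn drives the reporter. Integrate the new parts under an unused marker, and confirm that selection kills the parent cells.
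3. Plate amplified cells beside the parent clone and a receptor-free control. Apply vehicle and hormone from 1 pM to 10 µM in triplicate for about 24 hours, keeping medium and timing identical.
4. Fit Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), with c as concentration and h as the Hill slope. Make sure both plateaus are reached, extending the dilutions if necessary, and compare log EC50 over independent runs.
5. Judge the low standards against each line's own vehicle wells. An amplifier can raise background along with signal, so a higher maximum alone does not establish better detection.
6. If the new line passes, confirm that a receptor antagonist blocks the response, that it works in the intended sample matrix, and that performance holds across passages.

If the target range still reads as blank, the design needs further work or the samples need concentrating.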